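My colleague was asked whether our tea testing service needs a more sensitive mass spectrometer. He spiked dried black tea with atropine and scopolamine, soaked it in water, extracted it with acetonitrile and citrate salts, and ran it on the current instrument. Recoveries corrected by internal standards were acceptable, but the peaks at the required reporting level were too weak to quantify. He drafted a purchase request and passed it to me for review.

Hold the request until the soak has been checked, because added water can markedly weaken these peaks. At citrate pH the alkaloids are protonated and probably stay in the discarded aqueous layer. Internal standards follow them, so corrected recoveries still look fine. Repeat with 2.5 g of dry tea and 20 mL of acetonitrile alone, shaking for 30 minutes before salting. Since the evidence is limited, run hydrated portions alongside with equal acetonitrile and compare raw areas. Keep water only if it helps, and judge the instrument using the better preparation.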